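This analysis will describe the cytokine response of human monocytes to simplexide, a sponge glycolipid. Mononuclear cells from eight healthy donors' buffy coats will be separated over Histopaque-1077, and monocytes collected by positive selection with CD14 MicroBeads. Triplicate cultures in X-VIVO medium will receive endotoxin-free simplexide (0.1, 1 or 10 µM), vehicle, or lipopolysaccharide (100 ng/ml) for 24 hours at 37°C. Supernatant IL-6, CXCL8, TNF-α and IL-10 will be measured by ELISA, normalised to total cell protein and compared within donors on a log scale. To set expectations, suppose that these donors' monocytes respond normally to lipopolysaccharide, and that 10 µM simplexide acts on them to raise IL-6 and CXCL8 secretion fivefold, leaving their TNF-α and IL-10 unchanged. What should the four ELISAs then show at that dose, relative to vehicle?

At 10 µM simplexide, the IL-6 and CXCL8 ELISAs should each read about five times the same donor's vehicle value, while TNF-α and IL-10 should stay near vehicle. On a log10 scale, these are paired differences of about 0.7 and zero, with some scatter among the eight donors. Lipopolysaccharide should raise all four, confirming that the cells can make TNF-α and IL-10 and that the assays can detect them.

Because simplexide is a glycolipid, one might wonder whether invariant natural killer T cells, which recognise glycolipids presented on CD1d, could come through the purification and add a response of their own. To alter the pattern, they would have to be numerous enough either to supply these cytokines or to stimulate the monocytes substantially. They typically make up roughly 0.01–0.1% of blood mononuclear cells, and CD14 selection does not enrich them. At a usual monocyte purity of about 95%, a rough estimate is five or fewer per 100,000 cultured cells, and 24 hours allows almost no expansion. Their direct output would be negligible beside the IL-6 and CXCL8 from so many monocytes. Amplification through interferon-γ is also unlikely to be appreciable from so few cells, even allowing for an occasional donor with a higher frequency. Carryover is therefore too small to change the expectation.

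The straightforward reading holds. Triplicates will be averaged within each donor, and the eight paired ratios summarised as a geometric mean with a confidence interval. The expected ratios to vehicle are about 5 for IL-6, 5 for CXCL8, 1 for TNF-α and 1 for IL-10, and this result will be read as a selective cytokine response of monocytes to simplexide.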